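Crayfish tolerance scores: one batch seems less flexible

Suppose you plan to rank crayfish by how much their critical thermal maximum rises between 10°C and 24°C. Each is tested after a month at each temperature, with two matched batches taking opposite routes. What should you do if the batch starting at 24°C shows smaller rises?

Suspect the schedule. In killifish, earlier warm acclimation and testing leaves cold-acclimated heat tolerance about 1°C higher without noticeably shifting warm values. Pooling preserves that distortion, and crayfish might share it.

Send 15 spare animals through the warm month, warm trial and cold month. Test them alongside 15 matched animals kept cold, and put a confidence interval on the difference. If it leaves room for a gap that would upset your ranking, try six to eight weeks of cooling, and adopt that schedule only once spare animals show the gap closing.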